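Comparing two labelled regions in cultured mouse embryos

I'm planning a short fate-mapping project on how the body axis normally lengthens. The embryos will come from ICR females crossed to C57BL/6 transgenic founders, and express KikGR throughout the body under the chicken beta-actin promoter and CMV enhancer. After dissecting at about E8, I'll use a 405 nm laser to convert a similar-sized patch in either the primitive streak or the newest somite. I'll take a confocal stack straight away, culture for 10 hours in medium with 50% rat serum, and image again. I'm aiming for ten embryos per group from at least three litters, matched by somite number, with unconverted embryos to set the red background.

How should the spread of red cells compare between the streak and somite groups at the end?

I'll start with the label, since every cell has to carry it. Could abundant KikGR, a foreign protein that forms tetramers, disturb axis elongation? Here it is free in the cell, with no fusion partner to cluster or misplace, and founders that have grown up and bred suggest that expression is tolerated. To erase the difference between groups, it would have to nearly halt movement out of the streak, which would give visibly short, abnormal embryos. I think that is unlikely, and any non-fluorescent littermates offer a ready comparison.

Then I ask what else the 405 nm light does. It can injure cells, and it converts tissue above and below the focal plane, so a somite patch may include some surface ectoderm or endoderm. A brief exposure sufficient for conversion should leave cells motile, and the immediate stack will show which layers were marked. A few extra labelled cells could blur a boundary, but would hardly make a somite resemble the streak.

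Finally, dissection and culture could slow growth. However, 50% rat serum is a standard support at this stage, and ten hours is short. With the yolk sac intact and temperature and gas maintained, I would expect roughly five new somite pairs, which gives a direct check on development. The one or two divisions in that time will dilute the red protein without extinguishing it.

I therefore expect much greater spread in the streak group. Those cells should move away from the marked site and disperse into an elongated trail, mainly in mesoderm anterior and lateral to the streak and often on both sides, with some remaining posteriorly. Their exact destination will depend on the level of streak converted. The somite patch should stay compact and largely within its own segment, enlarging modestly and ending up several somites ahead of the newest one. The plan should show that contrast clearly.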